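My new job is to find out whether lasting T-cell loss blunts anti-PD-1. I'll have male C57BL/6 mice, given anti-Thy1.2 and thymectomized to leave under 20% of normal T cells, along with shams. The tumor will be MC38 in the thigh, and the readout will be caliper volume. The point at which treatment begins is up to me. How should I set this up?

In choosing when to start, I'm also choosing how hard the test is. A partial loss shows only when the task exceeds what is left but remains within reach of an intact system.

If I treat at first palpation, the surviving T cells may be enough, and both hosts will benefit. If I wait, perhaps neither will. Either way, anti-PD-1 alone could persuade me that severe lymphopenia makes no difference.

I can't borrow the right size, because laboratories disagree on whether larger MC38 tumors respond. I'll pilot several, including 100–200 mm³, with antibody and isotype in both hosts. A sham response alone wouldn't tell me that they differ.

If none separates them, I'll randomize at 100–150 mm³ and give all four arms 12 Gy to the thigh, body shielded, plus 4 mg/kg cisplatin. Antibody or isotype follows at 10 mg/kg two, five and eight days later. This can produce benefit in shams only, but needs its own pilot, in which chemoradiotherapy should slow sham tumors temporarily and anti-PD-1 should clearly extend that control.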